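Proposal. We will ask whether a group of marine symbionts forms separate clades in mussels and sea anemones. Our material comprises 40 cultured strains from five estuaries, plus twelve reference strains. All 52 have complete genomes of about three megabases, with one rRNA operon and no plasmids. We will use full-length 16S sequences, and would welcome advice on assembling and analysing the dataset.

Review. Reading each 16S branch as a bacterial lineage assumes that an organism has only one position on the tree. That fails when a genome holds divergent versions of the marker. In Endozoicomonas, for example, copies from one strain can land in different clades, and uneven recovery of them can imitate host specificity.

Such an artefact needs at least two copies per genome. Your strains have one, as do your references, and complete genomes leave no room for an overlooked second. There are therefore no copy types to separate.

Put all 52 sequences into a single alignment with suitable outgroups. Run the customary likelihood, parsimony and Bayesian analyses, and base your conclusions on the clades common to all three, preferring those found in several estuaries.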